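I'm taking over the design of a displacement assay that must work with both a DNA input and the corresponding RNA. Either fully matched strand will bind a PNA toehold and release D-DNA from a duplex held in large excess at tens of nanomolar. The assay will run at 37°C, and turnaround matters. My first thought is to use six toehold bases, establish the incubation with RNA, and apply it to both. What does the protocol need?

I need separate timings. RNA can react up to about a hundred times faster, so an incubation chosen with RNA could leave the DNA reaction far from complete and its signal misleadingly low.

Six bases are also a poor default for the DNA input. That number comes from the all-DNA plateau at room temperature. My guide for PNA–DNA at 37°C, admittedly just one family of unstructured sequences, is a rate that rises roughly exponentially through ten bases and only nears 10⁵ M⁻¹s⁻¹. RNA is also fast with ten, though six can outrun eight, so I shouldn't assume a smooth trend for it.

For DNA with ten bases, I'll budget minutes to tens of minutes, using 2.3/(kC) for 90% reaction, where k is the rate constant and C the PNA–DNA duplex concentration.

I'll then run each input type with six, eight and ten pairing bases under assay conditions, including no-input controls, for at least an hour and until the curves flatten. I'll adopt ten unless a shorter toehold is no slower for either input, and base the shared incubation on the slower input's measured 90% time.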